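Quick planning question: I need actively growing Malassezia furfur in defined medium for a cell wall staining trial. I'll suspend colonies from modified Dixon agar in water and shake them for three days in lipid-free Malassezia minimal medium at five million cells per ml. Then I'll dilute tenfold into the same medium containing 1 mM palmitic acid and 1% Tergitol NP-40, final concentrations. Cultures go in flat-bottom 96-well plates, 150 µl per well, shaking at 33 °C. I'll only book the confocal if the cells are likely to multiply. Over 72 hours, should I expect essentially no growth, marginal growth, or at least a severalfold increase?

The inoculum after dilution is half a million cells per ml, and what matters is whether those cells can turn the supplied lipid into daughters. Malassezia lacks fatty acid synthase, so three days without lipid should deplete much of the Dixon carryover and leave further growth dependent on palmitate. Starvation may cost some viability and add a lag, but M. furfur is among the hardier members of the genus, and a severalfold increase needs only two or three doublings.

The amount is sufficient. At 1 mM, palmitic acid supplies about 260 µg per ml, or roughly 500 pg per starting cell, many times a cell's dry mass. Added lipid need not be available lipid, since palmitate is poorly soluble at 33 °C. However, 1% Tergitol is far above its critical micelle concentration and in roughly fivefold molar excess, so it should keep replenishing the accessible pool. This strongly hydrophilic, nonionic surfactant is also unlikely to destroy a thick-walled yeast that tolerates bile and Tweens.

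The weaker link is between taking up one saturated fatty acid and building fluid membranes. Unlike Tween 80, Tergitol provides no oleate. A species unable to desaturate could stall despite abundant palmitate, but M. furfur has a delta-9 desaturase and can elongate fatty acids, giving it a route to oleate. That route needs oxygen, which shaken 150 µl cultures should supply at this density. How efficiently your strain uses it is my main uncertainty.

Clumping and precipitated palmitate could distort turbidity, but neither would prevent you from obtaining budding cells for staining. The temperature is suitable, and 72 hours leaves room for a day of lag followed by fairly slow division.

Expect at least a severalfold increase over 72 hours, and book the confocal. I am moderately confident, at around three chances in four, with the remaining risk mostly that your strain grows poorly on saturated fatty acid alone.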